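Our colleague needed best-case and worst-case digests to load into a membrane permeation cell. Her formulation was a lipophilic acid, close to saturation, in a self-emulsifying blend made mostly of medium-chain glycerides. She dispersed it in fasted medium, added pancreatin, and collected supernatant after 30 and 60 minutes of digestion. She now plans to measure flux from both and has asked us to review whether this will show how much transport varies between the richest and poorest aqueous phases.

Most people would first try two digestion samples, as she did, but both may lie well inside the true range. Similar fluxes would then say little about the extremes.

The richest aqueous phase is probably present before digestion, because fine droplets stay in the supernatant with their drug. The poorest can occur within minutes of adding enzyme, when drug moves into dense oil and precipitate. Some returns later, which hides the dip.

She should repeat the collection, taking one donor sample just before adding pancreatin and another about 5 minutes afterwards, with lipase inhibited immediately. If she can run a pilot at 5, 10, 15, 30 and 60 minutes, its minimum should set the second time. The evidence for this timing covers only one acid and its salts.

Both samples need identical centrifugation, avoiding the oil above the pellet. Before measuring flux, she should assay them against uncentrifuged digest, expecting the first near the total and the second well below it. Flux need not follow that order, since aqueous drug includes drug in droplets and micelles.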